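An attachment that is adequate during setup can fail when liquid arrives, so that the measurement describes something other than what was assembled.

In skin testing, hydrogel microneedles under a loose weight can rise out of the skin beneath a drug solution. They then deliver nothing, and the drug appears unable to cross. A clamped grid helps keep them embedded.

In wetting experiments, a large dose of liquid salt can displace a thin carbon coating. Droplets attributed to carbon are really resting on its support, although coverage was complete beforehand. Smaller doses spare the coating.

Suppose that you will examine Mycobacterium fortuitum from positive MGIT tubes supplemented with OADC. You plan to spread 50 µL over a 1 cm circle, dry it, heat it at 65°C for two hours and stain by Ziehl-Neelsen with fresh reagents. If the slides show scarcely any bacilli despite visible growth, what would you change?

This plan also wets a lightly secured layer and assumes that it remains.

| Case | Attached object | Liquid | Misreading |
|---|---|---|---|
| Skin | Needles | Drug solution | The drug cannot cross. |
| Wetting | Carbon | Liquid salt | The support is carbon. |
| Smear | Bacilli | Stains and rinses | The tube lacks bacilli. |

You cannot clamp bacteria or omit the rinses, so this remedy must improve adhesion itself. Heat leaves the medium's albumin a weak adhesive, whereas heat followed by UV-C makes it an effective one. OADC already provides enough, roughly 0.5%.

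Prepare and heat new smears, then irradiate them uncovered and face up. Allow 10 minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under a closed cabinet's germicidal lamp. Compare counts with shielded slides, and include uninoculated medium, because more debris stays too.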